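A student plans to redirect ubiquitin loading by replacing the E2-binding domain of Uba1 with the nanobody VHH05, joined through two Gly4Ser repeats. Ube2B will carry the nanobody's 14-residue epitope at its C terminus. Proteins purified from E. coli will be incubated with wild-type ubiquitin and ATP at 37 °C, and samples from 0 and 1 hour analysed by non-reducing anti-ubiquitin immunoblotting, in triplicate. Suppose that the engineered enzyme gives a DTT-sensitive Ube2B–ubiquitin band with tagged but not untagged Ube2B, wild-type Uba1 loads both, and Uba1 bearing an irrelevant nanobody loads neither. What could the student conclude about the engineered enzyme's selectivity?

Let's draw the grid, with three enzymes down the side and tagged and untagged Ube2B across the top. The band we are scoring contains ubiquitin and disappears with DTT, as we expect for a thioester on the E2's catalytic cysteine. An isopeptide conjugate on a lysine would survive that treatment.

Now we ask what else differs between the two columns. The untagged preparation could be inactive, or the tag could make Ube2B a better acceptor for any E1. To explain the result, that difference would have to take loading from undetectable to obvious. Wild-type Uba1 loads both, so both are competent, and the irrelevant nanobody fusion loads neither, so the tag does not simply allow loading by any domain-swapped enzyme. That fusion could itself be less active, but our central comparison uses the same VHH05 enzyme with both E2s, so enzyme quality cancels.

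We might also wonder about geometry. Uba1 normally recognises the E2's N-terminal helix, and we are tethering the opposite end, so the E2 might be held where it cannot reach the E1 cysteine. That would have been a fair explanation for a missing band. Here the tagged protein is loaded, so the linker and tag evidently allow a productive orientation. Moving the tag might change the efficiency, but it would not undo this result.

So we can conclude that the engineered Uba1 selectively loads epitope-tagged Ube2B over untagged Ube2B under these conditions, with the VHH05–epitope interaction substituting for native E2 recruitment. The one-hour endpoint does not give us a fold preference or show that loading is as fast as wild type, and selectivity against other E2s or in cells remains untested. For this pair of substrates, the student has shown tag-dependent redirection of ubiquitin loading.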